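Repair sequencing is meant to locate the cuts that release damaged DNA. Some polymerases also copy fragments lacking an end adapter, probably by priming on similar bases inside them. Software trims those bases away, and the cut appears too near the damage.

Degradation assays measure how much of a protein frog egg extract destroys. However, the cell lysate used to make the protein can add phosphates, speeding its passage to a protected form, so too little seems degradable.

Both preparations perform an extra reaction whose product passes for the real thing.

**Exercise**

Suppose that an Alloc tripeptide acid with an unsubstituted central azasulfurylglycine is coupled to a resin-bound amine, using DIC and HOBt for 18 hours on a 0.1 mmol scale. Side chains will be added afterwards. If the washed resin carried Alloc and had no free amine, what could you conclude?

**Solution**

Here too, a reactive step is trusted to do one thing. Activation, like amplification, can yield a convincing shortened product: the fragment can transfer mainly its N-terminal residue, Alloc included, probably through deprotonation of the sulfonyl-bound hydrazide nitrogen. The observations establish only that the amines reacted, and may greatly overstate success.

Unlike added phosphates, this change cannot be undone. Protect that nitrogen on the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4). Release the acid with TFA, couple, cap, and verify a cleaved sample by LC-MS. Remove Fmoc with 20% piperidine before alkylating.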